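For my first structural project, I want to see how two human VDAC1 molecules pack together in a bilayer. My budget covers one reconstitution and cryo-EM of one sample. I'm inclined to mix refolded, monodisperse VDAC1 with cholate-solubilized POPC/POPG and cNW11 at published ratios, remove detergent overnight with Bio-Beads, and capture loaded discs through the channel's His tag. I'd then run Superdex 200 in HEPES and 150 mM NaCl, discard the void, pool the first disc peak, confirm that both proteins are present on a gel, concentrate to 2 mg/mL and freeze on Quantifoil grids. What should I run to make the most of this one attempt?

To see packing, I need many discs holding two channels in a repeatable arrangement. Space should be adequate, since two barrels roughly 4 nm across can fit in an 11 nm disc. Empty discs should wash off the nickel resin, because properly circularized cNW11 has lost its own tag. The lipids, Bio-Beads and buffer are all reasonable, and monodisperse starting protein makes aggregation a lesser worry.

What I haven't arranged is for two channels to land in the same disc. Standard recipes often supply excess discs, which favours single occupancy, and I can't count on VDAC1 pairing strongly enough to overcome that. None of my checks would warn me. A single tag suffices for capture, and both bands appear whatever the occupancy. Taking the first peak assumes that a second channel enlarges the particle, but what does it push out to get in? A barrel 4 nm across covers about 13 nm². At roughly 0.6 nm² per lipid in each of two leaflets, it displaces about 40 lipids, or 30 kDa, which is close to its own mass. The closed belt cannot expand, and little of VDAC1 protrudes. Pairs therefore need not elute first, and might run later if losing lipid makes the disc more compact.

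I'll assemble at about two VDAC1 per two cNW11, with less lipid to allow for the barrels, and keep every disc fraction separate. I'll run them on a gel beside known amounts of both proteins. Each disc has two belts, so twice the molar ratio of channel to scaffold gives the average occupancy. The fractions nearest two get concentrated and frozen, wherever they elute.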